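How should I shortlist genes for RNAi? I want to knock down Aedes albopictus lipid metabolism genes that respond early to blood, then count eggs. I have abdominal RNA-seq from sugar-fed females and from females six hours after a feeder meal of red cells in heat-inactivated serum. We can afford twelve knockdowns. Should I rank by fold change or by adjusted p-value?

Fix the comparison before ranking. Heating serum disables components that remain active in the midgut and can shift hundreds of genes, including lipid and egg development genes. Either ranking could therefore miss your best targets.

Split each donor's serum, heat half at 56°C for 30 minutes, and leave half unheated. Mix each 1:1 with the same washed cells and feed alongside sugar. Choose your twelve from unheated versus sugar. Evidence across populations is thin, so check unheated versus heated in your colony. Until then, your list describes only the heated meal.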